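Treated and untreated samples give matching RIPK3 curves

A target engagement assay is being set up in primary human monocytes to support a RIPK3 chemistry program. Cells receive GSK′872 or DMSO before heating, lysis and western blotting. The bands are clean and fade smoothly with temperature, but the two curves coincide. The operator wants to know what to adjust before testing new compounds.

Your technique may be fine. GSK′872 binds purified RIPK3 without detectably stabilizing the endogenous protein, even at 20 µM. The reason is unknown, and few cell types have been examined.

Move compound testing to recombinant human RIPK3 kinase domain. Measure dye-based thermal shifts with 30 µM GSK′872 as the control, then confirm inhibition by ADP detection with 1 µM GSK′872 as the fully inhibited reference. Accept negatives only when these controls respond. Unchanged monocyte curves become interpretable only if you find a ligand that reproducibly shifts RIPK3 in those cells.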